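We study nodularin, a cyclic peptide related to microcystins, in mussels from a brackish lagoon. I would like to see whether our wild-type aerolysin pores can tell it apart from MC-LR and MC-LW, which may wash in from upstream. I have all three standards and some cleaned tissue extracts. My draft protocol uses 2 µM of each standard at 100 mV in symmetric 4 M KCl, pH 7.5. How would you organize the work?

The biggest change is to load much less. Microcystins enter aerolysin readily and can remain for hundreds of milliseconds. At 2 µM, expect blockades that split into two levels and often leave the pore plugged, hiding the depths you want to compare.

1. Establish clean signals with 50 nM MC-LR in cis. Run MC-LW separately, going no higher than 25 nM.
2. Use about 160 mV for every sample, because MC-LW departs too slowly at your planned voltage.
3. Give nodularin its own dilution series. The microcystin values have thin support and may not transfer. Start at a few nanomolar and increase only while events keep one level and return to baseline.
4. Whenever counts disappoint, read the trace. A plugged pore needs dilution and a voltage check, whereas a mostly open one needs time.
5. Gather over 500 events per compound across three or more pores, and compare Gaussian fits of percentage blockade.
6. If the peaks separate, try well-diluted extracts alongside an uncontaminated mussel extract. Confirm assignments by adding small spikes, one standard at a time.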